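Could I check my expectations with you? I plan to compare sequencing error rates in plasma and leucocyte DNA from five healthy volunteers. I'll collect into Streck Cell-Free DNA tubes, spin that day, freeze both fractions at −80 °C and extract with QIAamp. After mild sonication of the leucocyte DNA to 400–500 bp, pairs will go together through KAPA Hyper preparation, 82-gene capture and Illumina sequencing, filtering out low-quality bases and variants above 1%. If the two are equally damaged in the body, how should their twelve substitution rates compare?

They should be about the same, class by class, with plasma-to-leucocyte ratios near one. The twelve classes will differ from one another, but both materials should trace much the same profile.

I do wonder about the preservative, since free DNA meets it directly while leucocyte DNA sits inside cells. To separate the rates, though, it would have to create miscoding lesions at a level comparable to the library and sequencing background, roughly one per ten thousand bases. These tubes are designed to stabilise blood for days without formalin-type damage, and your fractions share a tube for only hours before freezing. I wouldn't expect a visible effect.

After that, most mismatches come from PCR, capture and base calling, which each pair goes through together. Only the leucocyte DNA is sonicated, and hard shearing can oxidise guanine and raise G-to-T and C-to-A, but your mild treatment should keep that small. The 1% filter removes germline variants from both. So I'd go ahead, comparing each class within each donor and expecting close agreement.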